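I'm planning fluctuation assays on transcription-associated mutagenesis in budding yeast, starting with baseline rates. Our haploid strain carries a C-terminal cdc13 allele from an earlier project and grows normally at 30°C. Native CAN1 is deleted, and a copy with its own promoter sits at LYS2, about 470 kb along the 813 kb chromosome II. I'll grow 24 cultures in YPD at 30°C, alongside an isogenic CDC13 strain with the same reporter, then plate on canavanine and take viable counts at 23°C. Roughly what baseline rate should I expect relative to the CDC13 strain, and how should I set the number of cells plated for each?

The main way a cdc13 allele could raise your rate is by uncapping telomeres, allowing resection to expose mutable single-stranded DNA. That would matter for native CAN1, roughly 30 kb from a chromosome end, where terminal deletions can also produce resistance. Your only copy is about 470 kb from one end and 340 kb from the other, far beyond the usual resection range of up to tens of kilobases. A terminal deletion reaching it would remove essential genes and kill a haploid.

A genome-wide effect is conceivable, but normal growth at 30°C argues against substantial chronic damage. Plating at 23°C is also unlikely to distort the comparison. The mutations you are counting arise during growth at 30°C, and your viable counts are taken at the selection temperature, so they account for general differences in colony formation. The isogenic strain will reveal any modest residual effect of the allele.

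Wild-type CAN1 rates are typically around 2 × 10⁻⁷ per cell division. Position can shift that somewhat, but both strains share the same location and promoter. At that rate, a culture reaching 10⁷ to 2 × 10⁷ cells has about two to four mutation events, which suits maximum-likelihood estimation from 24 cultures. You can get that population from roughly 100 to 200 µl of YPD, started with about a thousand cells so that pre-existing mutants are rare. That also lets you spread essentially the whole culture on one canavanine plate, after removing a small sample to dilute for 100 to 200 colonies per viable-count plate.

There is little risk that this allele materially inflates the baseline at your reporter. Expect about the same rate as in CDC13, and go ahead as usual, plating roughly 10⁷ to 2 × 10⁷ cells per culture for both strains.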